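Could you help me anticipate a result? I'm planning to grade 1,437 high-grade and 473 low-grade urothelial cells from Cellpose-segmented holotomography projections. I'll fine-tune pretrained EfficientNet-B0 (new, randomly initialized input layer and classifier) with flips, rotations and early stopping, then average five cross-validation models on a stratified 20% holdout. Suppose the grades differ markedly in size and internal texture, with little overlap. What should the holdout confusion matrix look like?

I'll start with the row totals. A stratified 20% of 1,910 cells is 382, comprising about 287 high-grade and 95 low-grade cells. That leaves 1,528 for cross-validation, which is ample for fine-tuning on two visibly distinct classes.

My first question is whether the random input layer spoils the pretraining, since the downstream blocks initially receive unfamiliar features. It could matter if that layer were accidentally frozen or training stopped almost immediately. But it has only a few hundred weights and needs to learn simple edge and intensity filters, so I expect a slower start with little effect on the final result.

Next I wonder whether preprocessing removes the differences. Resizing each segmented cell to fill the frame would discard absolute size, whereas padding at a fixed scale would retain it. Even with resizing, markedly different internal texture should survive, as it does flips and rotations. Both cues would have to be largely erased for classification to fail.

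The three-to-one imbalance could also pull borderline cells towards high grade. Calling everything high grade would score 75%, but with little overlap and roughly 300 low-grade examples in each training fold, the network can easily do much better. Averaging five models should further steady the few ambiguous calls.

I therefore expect a strongly diagonal matrix. As a rough illustration, the true high-grade row might contain 283 correct and 4 called low grade, and the true low-grade row 91 correct and 4 called high grade. That is about 98% accuracy, with low-grade recall probably a little lower. It would describe new cells from the same sources, since that is what this holdout samples.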